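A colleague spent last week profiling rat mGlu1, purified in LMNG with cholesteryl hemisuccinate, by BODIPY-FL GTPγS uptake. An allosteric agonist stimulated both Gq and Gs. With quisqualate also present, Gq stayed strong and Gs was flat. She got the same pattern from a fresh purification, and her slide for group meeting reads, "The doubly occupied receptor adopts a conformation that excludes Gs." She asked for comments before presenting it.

The slide goes beyond the data, because every measurement was made in detergent. A receptor in micelles can lose one partner under one ligand condition while behaving normally otherwise, even with cholesteryl hemisuccinate present. The strong Gq signal therefore cannot vouch for the Gs result, and a fresh purification only recreates the same surroundings.

The experiment she most needs is a repeat in lipid. She should split one preparation, leaving half in detergent and putting half into 12% bicelles of DMPC:CHAPSO at 2.8:1. In both, she should assay Gq and Gs with vehicle, quisqualate, the allosteric agonist and the two together, at saturating concentrations. Dunnett's test then compares each response with vehicle in the same environment.

Should Gs activation reappear, she has found an environment-dependent loss. Should it remain missing in bicelles and in cellular cAMP assays with both ligands, she has support for selectivity. Either outcome is possible. For now, the slide should read, "Gs activation was undetectable with both ligands in LMNG/CHS. This may reflect the absent bilayer and needs testing in lipid."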